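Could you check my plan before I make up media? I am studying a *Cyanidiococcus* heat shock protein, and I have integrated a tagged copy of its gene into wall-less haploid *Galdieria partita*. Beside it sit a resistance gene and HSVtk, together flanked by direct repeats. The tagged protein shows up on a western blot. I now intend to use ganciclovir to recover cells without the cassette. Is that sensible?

Yes, go ahead. The drug would need changing if the cells being treated were *Cyanidiococcus*, whose HSVtk carriers keep dividing in ganciclovir and call for 5-fluoro-2′-deoxyuridine (5-FdU) at 10 µg/mL. Only your heat shock gene comes from that genus. Your host is *Galdieria partita*, in which ganciclovir works.

Take the culture off its antibiotic and add your normal *Galdieria* dose, with wild type treated alongside. Pick clones from the outgrowth, then use flanking and internal primers to show that the cassette has gone while the tagged gene remains.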